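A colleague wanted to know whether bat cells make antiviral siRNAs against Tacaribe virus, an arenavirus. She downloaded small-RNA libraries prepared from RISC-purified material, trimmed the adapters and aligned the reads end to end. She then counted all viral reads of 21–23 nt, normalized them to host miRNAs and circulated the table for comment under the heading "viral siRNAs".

Inspect the dominant reads before using that heading. In the related virus LCMV, abundant 5′-terminal fragments carry a non-templated G and appear largely Dicer-independent. They survive RISC purification and, although mostly 20 nt long, extend into your size window. End-to-end alignment can conceal them.

Realign with soft clipping, including clipped bases in read length. Whether Tacaribe behaves similarly needs checking, so look for the extra G at every segment end. If such reads are abundant, report 21–23-nt counts with and without them. Retain the other terminal reads, which may include real siRNAs.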